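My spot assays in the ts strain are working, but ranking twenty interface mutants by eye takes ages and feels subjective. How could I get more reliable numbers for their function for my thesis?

I'd switch to growth curves, but check your host first. The inactivated ts protein may persist and outcompete weak binders for the partner or, if your protein self-associates, hide defects. This varies between proteins, so retest the same plasmids, good rescuers included, in a deletion or blot-confirmed tet-off strain at the same temperature. If scores differ, rank them there.

Use a 96-well plate reader and report maximum growth rate relative to wild type. Twenty mutants plus wild type and empty vector, with three independent transformants each, fit on one plate with room for blanks.

Grow selective precultures under permissive conditions, dilute log-phase cells to OD 0.05 in 150 to 200 microlitres, and read every 10 to 15 minutes for 24 to 48 hours with shaking. Pilot two or three temperatures with the controls and a middling mutant, because the best cutoff in liquid may differ from that on agar. Randomise positions and use a breathable seal to limit evaporation.

Fit the slope of log OD after subtracting the blank, skipping the first few hours, when the resident protein may still be working. Growthcurver in R also gives area under the curve, which is handy for odd shapes. Scale each plate so that empty vector is zero and wild type is one, repeat on three days, and show confidence intervals. Group overlapping mutants into classes rather than forcing a ranking.

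Without a reader, photograph your spots before they saturate and measure one dilution in ImageJ against wild type on the same plate. That may work on your existing images too. Either way, blot the weak mutants at the restrictive temperature to check for instability, though normal levels won't exclude competition.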